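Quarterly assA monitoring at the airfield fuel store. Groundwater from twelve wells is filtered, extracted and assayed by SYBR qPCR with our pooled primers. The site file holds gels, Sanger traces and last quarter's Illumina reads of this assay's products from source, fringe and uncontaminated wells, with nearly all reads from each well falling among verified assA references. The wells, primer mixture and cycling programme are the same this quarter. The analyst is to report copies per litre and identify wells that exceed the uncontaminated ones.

Pooled primers with SYBR can overstate gene abundance when nobody has established what they amplify from the local DNA, because unrelated products can pass both gel and Sanger checks. Here, deep sequencing has already shown that this assay amplifies assA across high, low and background wells. Use the routine procedure, with no further sequencing or adjustment.

1. Record the volume filtered and the elution volume for each sample, because both enter the final calculation. Carry a blank filter through extraction to reveal contamination.
2. Run samples in triplicate alongside no-template controls and a tenfold standard series. The standards should span the samples so that no result depends on extrapolation.
3. Check that the curve's efficiency and linearity meet the assay's established limits, and that melt profiles resemble earlier runs. This catches failed reagents and pipetting errors. Repeat the plate if the controls fail.
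4. Assay a tenfold dilution of each extract. At full efficiency it should cross the threshold about 3.3 cycles later. A clearly smaller shift suggests inhibition, in which case dilute further or clean up the DNA.
5. Read copies per reaction from the curve. Calculate copies per litre as copies per reaction × dilution factor × (elution volume / template volume) / litres filtered. This puts wells with different sample volumes on one scale.
6. Flag results below the detection or quantification limit, since entering them as zero would exaggerate contrasts.
7. Compare each well with this quarter's uncontaminated wells, allowing for replicate and sampling variation. Report enrichment where the difference is clear, and add the values to the site's trend plot.
8. Report the results as assA copies per litre, noting that extraction losses and missed variants are uncorrected. Include alkylsuccinate measurements if the report discusses active biodegradation, because gene abundance alone shows potential.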